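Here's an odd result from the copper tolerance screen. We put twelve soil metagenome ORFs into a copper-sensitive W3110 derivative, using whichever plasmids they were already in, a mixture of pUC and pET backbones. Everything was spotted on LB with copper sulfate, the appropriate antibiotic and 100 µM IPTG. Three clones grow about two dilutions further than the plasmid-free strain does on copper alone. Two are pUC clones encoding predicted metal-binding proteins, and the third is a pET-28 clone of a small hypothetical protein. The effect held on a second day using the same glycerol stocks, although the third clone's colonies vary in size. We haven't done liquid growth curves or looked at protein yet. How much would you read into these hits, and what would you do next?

I'd treat the two pUC clones as plausible leads and the pET-28 clone as a less certain one. W3110 has no T7 RNA polymerase unless your derivative carries DE3, but T7lac plasmids can still give modest, IPTG-dependent expression, possibly through host polymerase. That applies to a high-copy backbone and may not carry over to lower-copy pET-28, so check it directly. A promoter within the insert is also possible. The variable colony size raises the possibility of a host suppressor or mixed stock, and repeating from the same glycerol stocks would reproduce either.

The comparison also needs fixing for all three. The plasmid-free strain was on different medium, and antibiotic, IPTG and plasmid burden can all shift apparent copper tolerance. Any nonhits with the same backbone offer some reassurance, but you need empty vectors.

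I'd proceed in this order:

1. Miniprep and sequence the three plasmids, then transform them into the fresh sensitive strain alongside empty pUC and pET-28. This is the quickest discriminator, because tolerance that doesn't follow the plasmid belongs to the host.
2. Spot tenfold dilutions of three independent transformants each, matched for OD, on zero copper and four or five concentrations around your screening dose, with and without IPTG. Put each clone on the same plate as its empty vector, and use one batch of medium, since LB binds copper variably. Any of the three may work without IPTG because expression can be leaky. If the pET-28 ORF is tagged, blot it at 0, 10, 100 and 1000 µM IPTG.
3. Move all twelve ORFs into one vector with a host-recognized promoter, such as pTrc99A or pBAD, with the same ribosome binding site. Your pET negatives may have made too little protein, so you may have missed real hits.
4. For those that hold up, run liquid growth curves, check protein with a tag, and test a frameshifted version to show that the protein is responsible. Mutating the predicted metal-binding residues then addresses mechanism.

If the third clone fails on retransformation, streak out its original stock and test large and small colonies separately. Drop it if it also does nothing in the new vector.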